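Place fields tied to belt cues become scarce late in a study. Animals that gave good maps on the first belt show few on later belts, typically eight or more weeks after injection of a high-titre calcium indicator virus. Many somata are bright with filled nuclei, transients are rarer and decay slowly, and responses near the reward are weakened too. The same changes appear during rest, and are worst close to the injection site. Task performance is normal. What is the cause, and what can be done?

This is almost certainly indicator overexpression. Viral expression keeps rising for weeks, and the excess indicator buffers calcium and eventually impairs the cells. Filled nuclei, rare slow transients and a gradient from the injection site are the classic signs, and their presence at rest argues against an effect of the belts.

Affected cells are unlikely to recover. In existing animals, move to fields farther from the injection, where somata still have dark nuclei and fast transients. Exclude filled or slowly decaying cells using fixed criteria, and drop sessions where they are widespread, since their neighbours may also be abnormal. Treat comparisons between early and late belts as confounded by expression time.

For the next cohort, pilot a few dilutions, aiming for roughly 1 to 5 × 10¹² genome copies per mL and 50 to 100 nL at each of two or three sites. Image about three to six weeks after injection, training during the wait, and counterbalance belt order. A weekly reference image and decay measurement will catch deterioration early, while repeating the first belt at the end checks that good maps are still obtainable.

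If the study needs months, use a transgenic line with CA1 expression, such as a suitable Thy1-GCaMP6 line, which is usually dimmer but much more stable.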